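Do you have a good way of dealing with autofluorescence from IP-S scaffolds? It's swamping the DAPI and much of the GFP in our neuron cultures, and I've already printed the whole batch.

Yes, try Sudan Black B, which quenches much of the IP-S signal and works on finished prints. Test it on one or two scaffolds first.

1. Stir 0.3% Sudan Black B in 70% ethanol overnight in the dark, then filter it to remove particles.
2. Soak unseeded scaffolds for an hour or two, rinse briefly in 70% ethanol, and wash in sterile PBS until no colour comes off. Apply your usual coating afterwards, and check neuron survival against an untreated scaffold.
3. For cultures that are already fixed, use 0.1% for 10 to 20 minutes after immunostaining, then wash without detergent. Ethanol can dim GFP, so use an anti-GFP antibody.

If you'd rather keep dye away from live neurons, photobleach the empty scaffolds under strong UV or violet light. Allow a few hours, checking at fixed camera settings, and make sure the background hasn't returned the next day.

It also helps to move to longer wavelengths, where IP-S is much dimmer. Replace DAPI with DRAQ5 and detect GFP with an Alexa Fluor 568 secondary, or use SiR-DNA for live nuclei. If the cells are already growing, I'd do this first, especially as Sudan Black can add far-red background. A confocal with a tight pinhole will reject more of the glow.

For the next batch, consider IP-Visio, which fluoresces far less.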